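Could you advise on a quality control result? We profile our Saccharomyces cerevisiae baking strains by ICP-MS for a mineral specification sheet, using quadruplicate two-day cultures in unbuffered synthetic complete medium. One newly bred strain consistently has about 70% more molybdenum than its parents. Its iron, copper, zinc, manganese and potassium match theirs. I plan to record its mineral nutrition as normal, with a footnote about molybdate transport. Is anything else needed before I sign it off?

What catches my eye is that molybdenum, which this yeast does not need, has moved on its own. In sufficient medium, that can be the only elemental sign of faulty high-affinity iron uptake. Such faults sometimes lower Fe or Cu, so keep flagging those too, but normal values do not clear a strain. Suspect iron deficiency first, including a shortage of the copper that uptake requires.

1. Regrow it beside its parents, an iron-limited parent, and FET3, FTR1 and CTR1 deletions with their matched wild type. The isolated Mo rise has little independent support, so confirm that your harvest and washes reveal it in these controls.
2. Compare growth with an iron chelator, and measure iron-regulon transcripts.
3. Supply extra iron and extra copper separately. Restored growth and parental Mo would support a supply problem.
4. Plate on glycerol with and without the supplements. Failure despite supplementation favors a mitochondrial defect, the leading alternative even with normal potassium and manganese.
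5. Record spent-medium pH, since acidity might promote molybdate binding to cell walls.

Hold the transport footnote until those results are back.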